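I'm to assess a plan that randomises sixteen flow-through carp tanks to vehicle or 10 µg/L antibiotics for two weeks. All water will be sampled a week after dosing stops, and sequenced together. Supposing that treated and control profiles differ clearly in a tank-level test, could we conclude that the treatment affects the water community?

A single delayed look makes me pause, because turnover can erase a response before it is measured. Heart-injury markers in mice can be back to normal by the time the animals look ill, probably because leakage subsides and the blood clears. Likewise, tank water can lose an antibiotic shift within a week, plausibly through water exchange, even while skin stays altered. Low doses may need two weeks to show, so the window is narrow.

To mislead us, though, fading has to hide something, and our supposed result is positive. Flushing every tank alike cannot create a difference between randomised groups. The shift may have been larger earlier, but we only ask whether there is one. This water would have earned the label disturbed by diverging from same-day controls, so I'd keep the single sampling and answer yes.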